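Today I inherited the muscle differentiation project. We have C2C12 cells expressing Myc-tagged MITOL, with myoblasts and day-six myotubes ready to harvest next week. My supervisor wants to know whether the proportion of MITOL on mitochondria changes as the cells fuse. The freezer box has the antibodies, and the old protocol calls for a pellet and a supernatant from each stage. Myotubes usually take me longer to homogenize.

Tagged MITOL can leave mitochondria in quantity while a homogenate is being processed, even though it threads through the membrane four times. That means I cannot assume nearly complete pelleting, and slower handling of myotubes might masquerade as a developmental change.

Since p97 may be pulling it out after lysis, both stages will go into chilled buffer with 10 µM NMS-873 to inhibit that ATPase. Each gets a vehicle twin, identical timing and no drug before harvest. I'll remove nuclei, take a 3,000 × g pellet, take a 100,000 × g pellet, and keep what remains. Then I'll probe cell-matched amounts for Myc, TOM20, PMP70 and LDH, reconcile the three fractions with the input, and express soluble MITOL as a share of their sum.

Tidy markers won't clear me, because TOM20 can stay put while MITOL goes. Nor is it settled that the drug itself helps. If the twins agree, I'll try other concentrations and a deliberately delayed spin. Any difference between stages must also show up under the microscope before I believe it.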